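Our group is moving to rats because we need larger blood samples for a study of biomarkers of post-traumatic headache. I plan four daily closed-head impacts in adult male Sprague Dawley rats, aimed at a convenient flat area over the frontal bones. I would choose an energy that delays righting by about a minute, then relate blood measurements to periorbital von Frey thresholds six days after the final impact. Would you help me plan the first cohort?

Use the first cohort to choose the impact site, because a righting delay may not bring facial sensitivity with it. In young adult male C57BL/6J mice on CHIMERA, bregma impacts produce day-six allodynia, while equal impacts about 5 mm forward leave thresholds near sham. Both slow righting similarly. Neither that pattern nor that distance should be assumed for rats, but it is a reason to check your frontal target.

1. Randomly allocate rats to sham, bregma or frontal impacts, with the same anesthesia for all.
2. Select an energy suitable for rats and keep it equal at both sites.
3. Position heads by external landmarks, and ink the tip to confirm each contact.
4. Measure periorbital thresholds blind, at baseline and six days after the last impact.
5. Compare both sites with sham, and estimate their difference with a confidence interval.

Your frontal target is acceptable if both sites lower thresholds, whereas an effect only at bregma means standardizing there. No effect at either calls for checking placement, delivered energy and the assay. Begin the biomarker study at a site that measurably lowers thresholds.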